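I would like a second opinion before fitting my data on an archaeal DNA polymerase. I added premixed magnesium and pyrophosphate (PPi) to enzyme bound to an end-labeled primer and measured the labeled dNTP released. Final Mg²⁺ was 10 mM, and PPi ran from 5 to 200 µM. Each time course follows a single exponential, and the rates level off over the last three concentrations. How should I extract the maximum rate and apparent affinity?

Most people would first fit a hyperbola, and that is right here. Fit your rates directly to k = kmax[PPi]/(Kd,app + [PPi]), inspect the residuals, and report both apparent constants with confidence intervals.

Premixing becomes a problem when approaching saturation takes more than roughly 5 mM PPi. Then magnesium and PPi must meet only at initiation, leaving about 30 seconds to measure before they precipitate. Your series levels off by 200 µM, far below that limit, with magnesium in fiftyfold excess. Keep your mixing order and use the rates as measured.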